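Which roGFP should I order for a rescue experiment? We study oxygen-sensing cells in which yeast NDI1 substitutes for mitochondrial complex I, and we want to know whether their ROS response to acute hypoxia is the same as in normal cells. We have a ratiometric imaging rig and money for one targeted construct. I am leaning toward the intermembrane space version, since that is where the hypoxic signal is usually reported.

Order the matrix version, because NDI1 faces the matrix. An intermembrane probe tells you whether the familiar signal returns, but cannot tell you where it came from.

In mouse glomus cells, hypoxia raises intermembrane ROS with either enzyme. Matrix ROS distinguishes them: it normally drops, but climbs when NDI1 is present. The likely cause is electron leakage from NDI1 as reduced ubiquinone builds up, whatever the enzyme's reputation for lowering ROS.

1. Remove any GFP reporter from your NDI1 construct, since it contaminates the measurement.
2. Image wild-type, knockout and rescued cells continuously through baseline, hypoxia and recovery. Wild type carrying NDI1 is no neutral control, as it can also show the reversal.
3. Calculate the background-subtracted excitation ratio F400/F484. Subtract its baseline value from its value just before reoxygenation. Positive differences mean oxidation.
4. Confirm recovery, then test the probe with 0.1 mM hydrogen peroxide.

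A reversible rise found only with NDI1 means the rescue has changed ROS compartmentalization. The evidence is narrow and glomus mitochondria are unusually oxygen-sensitive, so establish the direction in your own cells.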